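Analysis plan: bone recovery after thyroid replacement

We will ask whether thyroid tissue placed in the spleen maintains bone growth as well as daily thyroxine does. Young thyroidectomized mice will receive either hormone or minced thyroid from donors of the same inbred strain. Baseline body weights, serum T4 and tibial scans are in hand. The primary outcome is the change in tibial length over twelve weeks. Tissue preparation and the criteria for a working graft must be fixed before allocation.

The usual approach is to mince to 0.2–0.3 mm for oxygen access, but such pieces can disappear, leaving us comparing thyroxine with untreated hypothyroidism. The spleen restores perfusion in about two days, so cutting injury probably matters more than central hypoxia.

We will therefore use 0.7 mm pieces, suspending 1.5 mg in 75–100 µL of 0.75% hyaluronic acid. They will go through a 20G needle without further trimming, because soft tissue deforms through its roughly 0.6 mm bore. If pilot mice bleed, we will use 0.5 mm pieces and a 23G needle.

Evidence for these sizes is thin and results differ between laboratories. Before the bone study begins, pilot recipients must show normal T3 and T4 at about four weeks, with colloid-filled follicles in serial spleen sections.

We will compare tibial growth by assigned treatment and report hormone levels alongside it. Poor growth in mice that remain hypothyroid will not be read as evidence that hormone from a graft supports bone less well.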